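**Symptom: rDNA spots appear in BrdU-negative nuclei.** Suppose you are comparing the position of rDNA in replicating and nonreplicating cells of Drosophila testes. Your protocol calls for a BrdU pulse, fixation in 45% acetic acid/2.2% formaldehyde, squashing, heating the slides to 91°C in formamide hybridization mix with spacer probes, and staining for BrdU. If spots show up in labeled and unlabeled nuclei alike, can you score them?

**Explanation:** A probe binds wherever its DNA target is single-stranded, however it got that way. This matters in CO-FISH, where only removal of a BrdU-containing strand should expose the target, and where informal bench experience shows that fly testes fixed in 45% acid give signal without BrdU. Your slides, however, are heated to denature all the DNA. Spots belong in both kinds of nuclei, and this fixative works for ordinary heat-denatured FISH.

**Action:** Keep your fixative and score rDNA position in both groups.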